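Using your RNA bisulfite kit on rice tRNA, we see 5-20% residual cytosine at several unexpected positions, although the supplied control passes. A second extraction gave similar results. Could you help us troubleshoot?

The most likely cause is incomplete conversion in tightly folded parts of the tRNA. Bisulfite reacts with single-stranded cytosine, so a less structured control can pass while tRNA stems remain protected, and this would recur with every extraction.

Your existing reads offer the quickest check. Residual Cs that cluster in stems and occur together on the same reads point to structure. In that case, reduce the input to around 100 to 200 ng of well-desalted, DNase-treated RNA and denature it immediately before conversion. Try three cycles of 5 minutes at 70 to 75 °C followed by about 45 to 60 minutes at the normal conversion temperature, alongside the standard protocol. Harsher treatment costs RNA, so compare yields and keep desulfonation to the stated time. An unmodified in vitro transcript of an affected tRNA is the best control to spike in, and should reach about 99% conversion.

If the Cs are isolated on otherwise converted reads, check mapping next. Rice has many similar nuclear tRNAs, plus plastid and mitochondrial ones, and misassigned reads can make a methylated relative look like a new partial site. Include all three genomes, merge sequences that are identical after conversion and recount using unambiguous reads.

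Other modifications can also resist conversion or be misread as C during reverse transcription. A library without bisulfite will reveal misreading as mismatches or stops at those positions, which you can then mask. If a site lies at 20, 20a or 20b, check whether any merged gene encodes T there. A modified U such as acp3U may be read as C, particularly by TGIRT, and would then match a C reference, so look for it in unconverted reads from T-only groups. Use standard tRNA numbering too, since genuine plant m5C is expected at positions such as 38 and 48 to 50, and raw coordinates can make these look unfamiliar.

Sites that survive stronger conversion, remapping and the misreading checks, while converting fully in the transcript, may be real. Confirm those by LC-MS/MS of the isolated tRNA or in a methyltransferase mutant. If the transcript itself still fails, please send us the kit lot number, input amount, cycling programme and per-position counts so we can investigate.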